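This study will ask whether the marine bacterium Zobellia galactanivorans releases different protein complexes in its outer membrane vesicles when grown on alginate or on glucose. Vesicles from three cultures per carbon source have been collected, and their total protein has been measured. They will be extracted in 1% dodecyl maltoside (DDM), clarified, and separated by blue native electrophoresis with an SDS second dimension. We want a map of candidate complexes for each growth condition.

**Rationale.** Candidate complexes will be defined by vertical alignment of spots, so resolution must be established before the conditions are compared. Clarification leaves solubilised lipid in vesicle extracts, and this may cause smearing that hides even abundant complexes. A poorly resolved complex could then be wrongly scored as absent. We will therefore evaluate an ultrafiltration wash. Its support is qualitative and comes from one Bacteroidetes species, and lipid removal has not been demonstrated.

**Procedure.** We will take the following steps in the cold for one extract from each carbon source.

1. We will reserve an untreated aliquot.
2. We will dilute 300 µl with 2.7 ml of native sample buffer containing 0.5% DDM.
3. We will restore the starting volume on a 100 kDa regenerated cellulose filter, initially at 3,000 × g, pausing to mix gently. Smaller cutoffs are excluded because they retain DDM micelles of about 70 kDa.
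4. Half of the retained sample will undergo a second cycle in buffer with 0.1% DDM.
5. Protein will be quantified again. Coomassie G-250 will be added at loading to about one quarter of the DDM concentration, such as 1 µl of 5% dye per 40 µl at 0.5% DDM.
6. Equal protein amounts given zero, one or two washes will be separated in both dimensions, and filtrates will be examined by SDS-PAGE.

**Decision rules.** We will select the smallest number of washes, including none, that yields compact, aligned spots for both carbon sources, and use it for all cultures. Subcomplexes seen only after washing will be flagged as possible dissociation products. Persistent smearing will prompt fractionation on a detergent-containing glycerol gradient.

**Reporting.** Aligned spots will be identified by mass spectrometry and assigned approximate native masses. Smeared regions will be recorded as unresolved and excluded from claims about differences between conditions.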